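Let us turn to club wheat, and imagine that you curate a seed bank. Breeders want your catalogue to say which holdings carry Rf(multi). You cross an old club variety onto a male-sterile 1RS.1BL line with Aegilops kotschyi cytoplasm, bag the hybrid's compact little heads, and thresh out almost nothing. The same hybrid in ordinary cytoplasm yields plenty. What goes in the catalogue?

A working restorer can sit inside a sterile first-generation hybrid. Your fertile control points to the cytoplasm, but it cannot convict the allele. So write "pending", and pollinate that hybrid with the 1RS.1BL maintainer. Pick offspring carrying the club wheat's 1BS, bag them, and compare them with a known one-copy restorer. The dose has not changed, yet you will probably see about two seeds per spikelet, meaning that the allele functions. I say "probably" because experience is limited. Before you ever print "nonrestorer", require sterility in further backcrosses and with a second tester.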